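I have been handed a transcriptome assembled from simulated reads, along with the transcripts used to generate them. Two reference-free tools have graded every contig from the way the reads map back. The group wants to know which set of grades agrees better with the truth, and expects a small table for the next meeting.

I need accuracy first: reciprocal best matches, then F = 2PR/(P + R), with P and R being correct bases as fractions of contig and transcript length. Unmatched contigs get their own count.

Would two Spearman coefficients finish the job? Only if low grades mean poor sequence. When shared reads are assigned probabilistically, a longer contig can take everything from an accurate one it contains. My coefficients would then blend treatment of redundancy with grading of everything else, and the former could settle the contest.

So I will plot grades against F, flag each tool's bottom band, and check its accurate members for containment and near-zero read counts. Then I will correlate on all matched contigs, averaging tied ranks, and repeat after dropping anything either tool flagged.

The table needs both results, each with its contig count, coefficients, difference and paired bootstrap interval. Flagging rules and totals go underneath. The reduced set cannot stand alone, because the grades themselves chose it. If the results disagree, I will say that the ranking depends on bottom-scored contigs.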